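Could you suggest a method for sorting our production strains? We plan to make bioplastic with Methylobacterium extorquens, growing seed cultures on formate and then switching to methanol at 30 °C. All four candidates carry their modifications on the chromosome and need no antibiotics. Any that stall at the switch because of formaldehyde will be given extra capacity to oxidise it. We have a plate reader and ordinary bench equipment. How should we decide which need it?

Plasmid loss is a common fear with production strains, but your chromosomal modifications remove it.

Your decision turns on what the cells contain, whereas the convenient sample is what they have discharged. Heavy discharge can come from a surplus or from poor retention, and those faults may call for different repairs, although oxidation in the periplasm can help a leaky strain too. If you sorted by formaldehyde in the broth, a strain that was losing carbon would look intoxicated. You might then spend weeks trying to cure an internal buildup that it does not have.

Stalled M. extorquens can show several times the wild-type level in the broth with normal internal formaldehyde and no loss of viability, so assay the cells themselves. Start the candidates and wild type on methanol near OD600 0.2. Every two to three hours, take colony counts and spin down 5 mL. Keep the supernatant for Nash and formate assays. Bead-beat the pellet in a small, known volume, run Purpald on the cleared lysate, and divide the total formaldehyde recovered by the volume of the harvested cells.

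A normal pool and steady counts, with high formaldehyde and formate outside, suggest carbon loss. Try the extra oxidation capacity in strains whose pool exceeds wild type's while their counts drop.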